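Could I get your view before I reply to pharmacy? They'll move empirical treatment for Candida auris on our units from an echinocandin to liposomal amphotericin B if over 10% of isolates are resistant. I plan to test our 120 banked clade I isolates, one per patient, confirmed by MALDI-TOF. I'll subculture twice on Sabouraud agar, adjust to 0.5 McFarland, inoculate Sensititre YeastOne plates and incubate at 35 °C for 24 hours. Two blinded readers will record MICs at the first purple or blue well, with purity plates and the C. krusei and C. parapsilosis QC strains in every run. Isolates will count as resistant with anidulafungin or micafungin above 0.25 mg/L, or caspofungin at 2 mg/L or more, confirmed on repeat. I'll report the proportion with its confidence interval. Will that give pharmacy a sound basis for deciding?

The decision turns on about a dozen isolates, so a modest systematic excess of resistant calls could change treatment across the units. The useful question is whether a susceptible isolate could be called resistant while every run passes quality control.

Misidentification, mixed cultures and duplicate patients are unlikely explanations, given MALDI-TOF, purity plates and one isolate per patient. Clonal spread could raise the proportion, but that would reflect what patients on these units actually acquire. The 24-hour reading and first purple or blue well are appropriate for echinocandins on this plate. YeastOne can overstate amphotericin B resistance in C. auris, but that drug does not enter this count.

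Caspofungin is harder to dismiss. Its MICs are sensitive to assay conditions, and C. auris can keep growing at high concentrations through a cell wall stress response, without an FKS1 resistance mutation. Reading the first color change handles a clean paradoxical pattern, with inhibition followed by regrowth. However, if residual metabolism keeps the intervening wells pink, a wild-type isolate can read at 2 mg/L or more. Both readers would agree, repeat testing could reproduce the result, and the QC strains, being other species, would stay in range. Because any one drug is enough to classify an isolate as resistant, each such error would enter the numerator.

Anidulafungin and micafungin are more dependable markers. Their 0.25 mg/L cutoff does lie near the upper end of wild-type values, though, and thresholds do not transfer perfectly between methods, so borderline results need independent support.

As written, the plan carries a substantial risk of overstating resistance and prompting a needless move to a more nephrotoxic drug. I am fairly confident of that direction, though unsure of the size. Make two changes before replying to pharmacy: define resistance using anidulafungin and micafungin only, and sequence the FKS1 hot spots in isolates they flag, reporting borderline isolates without mutations separately as unconfirmed. The resulting proportion should give pharmacy a sound basis.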